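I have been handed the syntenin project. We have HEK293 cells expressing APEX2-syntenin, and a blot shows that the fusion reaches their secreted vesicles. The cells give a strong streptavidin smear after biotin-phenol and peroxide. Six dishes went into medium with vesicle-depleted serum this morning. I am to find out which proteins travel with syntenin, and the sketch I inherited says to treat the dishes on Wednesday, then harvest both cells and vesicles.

I need to change Wednesday's order. Treating the dishes would label the cells, but could leave the vesicles without detectable biotin even though they carry the fusion. Their dilution in the medium is the suspected reason, although cells and medium might also consume peroxide or quench radicals. Concentrating afterwards will not rescue the signal, so I must pellet the vesicles before labelling them.

At about 48 hours I will take off the untreated medium and label the cells separately. I will clear it at 300 × g for 10 minutes and 2,000 × g for 20 minutes, skipping 10,000 × g because I want the larger vesicles too. Then I will concentrate it about tenfold by ultrafiltration and precipitate with polymer.

The unlysed pellet gets 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute. I must change solutions gently enough to leave it in place. I will quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then lyse in RIPA containing quenchers.

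What would convince me it worked? The cell smear cannot. I need a streptavidin-HRP blot, at about 25 µg per lane, with a vesicle smear clearly above that of a pellet given no peroxide. I also want the fusion, Alix and CD81 present and calnexin absent. If the fusion is scarce, I will check for pellet loss and collect more medium. These checks matter because support for this order is qualitative and limited to one fusion.

Then I can capture on streptavidin beads for mass spectrometry, looking for a strong eluate and faint flow-through. Polymer brings down contaminants, so an unlabelled pellet goes through the same pulldown. I will call hits candidates for co-packaging, since a labelling radius of roughly 20 nm covers much of a small vesicle.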